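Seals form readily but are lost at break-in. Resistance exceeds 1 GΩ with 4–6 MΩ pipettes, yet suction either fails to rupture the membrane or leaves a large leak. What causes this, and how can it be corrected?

The likeliest cause is suction that is too strong or prolonged, which draws membrane into the tip until it plugs or the seal tears. Your pipette resistance suits most neurons, so I would check the following, in order.

1. Change the suction. Let the seal settle for 30 seconds at −60 to −70 mV, then give sharp pulses lasting under half a second, increasing their strength gradually. If these fail, combine light suction with a 0.1 to 0.5 ms zap.

2. Check for air leaks, which blunt the pulses. If the line won't hold pressure with a sealed pipette fitted, replace the holder gasket or tubing.

3. Watch the tip under high power during suction. If it moves, tighten the holder and anchor the tubing.

4. Assess cell health, since dying cells often seal well. Choose smooth cells without swelling or obvious nuclei, at least 30 µm deep if using slices.

5. Measure osmolarity. The internal should be about 10 to 20 mOsm below the bath.

The two mechanical checks take only minutes and need no cells. If both pass, ask a colleague to patch your preparation, which separates technique from cells and solutions. Should healthy cells still resist, pull 3 to 4 MΩ pipettes with a shorter taper, as wider tips open more easily.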